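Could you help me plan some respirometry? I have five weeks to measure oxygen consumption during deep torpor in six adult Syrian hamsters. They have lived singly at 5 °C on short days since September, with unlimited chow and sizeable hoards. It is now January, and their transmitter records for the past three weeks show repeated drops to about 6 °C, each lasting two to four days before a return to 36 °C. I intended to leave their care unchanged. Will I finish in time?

You should, and I would keep their care as it is. Abundant food is an obstacle when you are waiting for hamsters to begin hibernating, which can take three months. That is when stepping down the ration after cold acclimation saves time. Your traces show that all this waiting is over, because the animals already enter deep torpor and rewarm unaided. Cutting food would add risk with no onset left to advance.

Keep the temperature, lighting, water, chow and hoards. Calibrate the analyser and leak-test the chambers in the cold. Transfer each hamster with its nest during a natural arousal, provide food and water, and let it re-enter torpor undisturbed. Use a flow low enough to resolve torpid metabolism, with provision to raise it promptly during arousal. Take regular baselines, and average oxygen consumption over several hours of stable low body temperature to cover the pauses in breathing.

Continue temperature logging and daily five-minute breathing observations, follow your approved intervention limits, and contact the vet immediately if breathing is undetectable.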